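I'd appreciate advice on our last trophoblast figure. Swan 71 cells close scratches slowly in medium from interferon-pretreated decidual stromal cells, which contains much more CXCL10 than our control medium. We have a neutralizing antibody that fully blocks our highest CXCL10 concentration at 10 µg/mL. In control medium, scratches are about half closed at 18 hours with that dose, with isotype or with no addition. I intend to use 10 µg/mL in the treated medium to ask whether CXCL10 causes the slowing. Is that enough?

Closure in conditioned medium reflects the combined push of factors that support movement and factors that restrain it. Sometimes one chemokine does both, helping at baseline and hindering in excess. Saturating antibody can then hide a rescue by removing the needed baseline, and you would have to titrate finely. The sign is that full blockade slows cells in control medium.

Your control cells close normally under full blockade, at a time point when slowing would be visible. They do not depend on baseline CXCL10 in this assay, so go ahead with 10 µg/mL.

Run treated and control media, each with antibody and with the same amount of isotype IgG, and include a serum positive control. Repeat with independent batches. Using percentage closure, calculate rescue as (treated with antibody − treated with isotype)/(control with isotype − treated with isotype).

A value near 1 supports CXCL10 as the main cause, and an intermediate value suggests that it contributes. A value reliably near zero is good reason to examine other mediators.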